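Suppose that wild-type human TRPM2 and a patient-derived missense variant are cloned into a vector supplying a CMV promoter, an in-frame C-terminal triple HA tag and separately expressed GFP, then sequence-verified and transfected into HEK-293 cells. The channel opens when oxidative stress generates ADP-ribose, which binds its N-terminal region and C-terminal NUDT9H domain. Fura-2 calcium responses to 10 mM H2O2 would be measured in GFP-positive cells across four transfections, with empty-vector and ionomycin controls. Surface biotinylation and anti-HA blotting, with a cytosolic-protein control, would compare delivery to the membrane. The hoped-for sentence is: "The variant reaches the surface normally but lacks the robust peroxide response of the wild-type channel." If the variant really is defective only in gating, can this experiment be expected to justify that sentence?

The sentence needs two results: comparable surface delivery, and a robust wild-type response that the variant lacks. I need both to be attainable with these constructs.

Peroxide at 10 mM does more than generate ADP-ribose. It can release stored calcium and make membranes leaky, but the empty vector will show that background. Ionomycin confirms that Fura-2 can report a rise. GFP can contaminate the Fura-2 signal, though it is present in every group and is not attached to the channel. CMV-driven overexpression could conceal a mild trafficking defect, but I am assuming a pure gating defect. The cytosolic control covers biotin entering damaged cells.

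The triple HA tag is there for detection, but it also adds about thirty residues, rich in tyrosine, proline and aspartate, directly to the end of NUDT9H on all four subunits. In human TRPM2, that domain must bind ADP-ribose and rearrange against neighbouring domains for the pore to open. An extension there could therefore impair gating while leaving folding and surface delivery intact. I don't know that this tag does so, but nothing stated establishes that the tagged wild type works.

Would the controls deal with that? Sequencing confirms only the construct, biotinylation only its location, and ionomycin bypasses the channel. Having the same tag on both proteins doesn't help if it silences the reference. I would then see two proteins at the surface, both responding like empty vector, and could say nothing about the variant even though its defect was real. A strong tagged wild-type response would remove the worry, but I can't assume one in advance.

Untagged channels would avoid this, and GFP already identifies the transfected cells. Moving HA to the N terminus is possible, but that region also contributes to activation, so it would need its own validation. Blotting for TRPM2 itself lets me measure delivery and function on the same unmodified protein.

So I can't count on the present design to justify the sentence. I would use untagged wild type and variant, with the native stop codon restored, for both assays, and probe the surface fraction with a TRPM2 antibody whose epitope excludes the substituted residue.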